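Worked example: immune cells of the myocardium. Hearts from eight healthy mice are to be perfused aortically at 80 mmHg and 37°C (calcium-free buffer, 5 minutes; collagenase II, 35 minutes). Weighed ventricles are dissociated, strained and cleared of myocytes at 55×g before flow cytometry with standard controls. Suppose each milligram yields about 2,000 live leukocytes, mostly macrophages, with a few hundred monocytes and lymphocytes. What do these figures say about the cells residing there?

I first wonder whether these could be blood cells. Mouse blood holds roughly 5,000 leukocytes per microlitre, and a milligram of ventricle contains perhaps 0.05 to 0.1 microlitres, so even an unflushed heart would contribute only several hundred. That could matter for lymphocytes, but forty minutes of perfusion removes nearly all free blood, and calcium-free buffer also loosens selectin-mediated attachment. Blood cannot explain a macrophage majority anyway.

Next I consider what warm collagenase does besides digesting matrix. Its accompanying proteases can trim markers such as CD4 and CD62L, and digestion induces stress genes. That would affect fine subsetting or claims about activation, but CD45 and the main myeloid markers generally survive well enough. Thirty-five minutes is also far too short for monocytes to become macrophages, and the buffer supplies no new recruits.

Then there is the handling. The strainer retains undigested fragments, plastic holds some macrophages, and the spin carries some leukocytes down with the myocytes. However, myocytes sediment roughly ten or more times faster, so a brief spin should leave most leukocytes suspended. These losses plausibly amount to tens of percent and, if anything, understate the macrophage share.

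I would therefore read the figures as showing a real resident population dominated by macrophages, with smaller monocyte and lymphocyte pools. For roughly 100 to 120 milligrams of ventricle, that means about 200,000 to 240,000 recovered leukocytes, a somewhat conservative estimate of the number present. A few of the monocytes and lymphocytes may be clinging inside capillaries, but that leaves the main conclusion intact.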